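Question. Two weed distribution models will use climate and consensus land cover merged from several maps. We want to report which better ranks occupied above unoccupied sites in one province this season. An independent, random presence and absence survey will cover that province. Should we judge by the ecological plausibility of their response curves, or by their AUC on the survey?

Model answer. The land cover scores have two sources, and such measures invite mistaken explanations. In memory tests, calling a lookalike picture "new" can reflect either noticing a change or forgetting the original. Similarly, consensus values mix cover with map agreement, so a weed in poorly classified places can seem to avoid nearly every class.

That misleads when someone interprets the curves as habitat, which would require checking whether suitable pixels have low maximum class values. Here the question concerns only ranking, and the survey measures that directly in the province of interest. Either model may well exploit classification uncertainty, but a correct ranking counts however it was reached.

Take the second way. Calculate both AUCs on the same survey sites, and report their difference with a confidence interval.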